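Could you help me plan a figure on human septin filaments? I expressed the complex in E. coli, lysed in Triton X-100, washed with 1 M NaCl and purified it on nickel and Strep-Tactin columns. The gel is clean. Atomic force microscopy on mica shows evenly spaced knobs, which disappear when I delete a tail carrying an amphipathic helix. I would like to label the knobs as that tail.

Test both constructs for lipid before labeling anything. Bacterial lipid can apparently survive detergent, salt and two columns. If the tail holds it, it would share the tail's spacing and vanish with the deletion.

Extract each preparation and a buffer blank with chloroform and methanol. Look for bacterial phospholipids and residual Triton by mass spectrometry, checking recovery with a lipid spike. If lipid appears, wash immobilized protein with CHAPS, remove the detergent and reimage. Knobs that leave intact filaments and return with added lipid strongly suggest cargo. Sensitive negative assays and fixed, tail-sized volumes favor protein.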